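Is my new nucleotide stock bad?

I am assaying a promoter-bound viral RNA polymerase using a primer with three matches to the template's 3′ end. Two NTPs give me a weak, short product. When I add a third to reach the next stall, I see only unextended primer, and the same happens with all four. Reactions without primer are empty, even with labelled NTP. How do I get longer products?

Your stock may be fine. Try taking one base off the primer's 3′ end.

Some polymerases lock one template base in the +1 site, where nucleotides enter, and hide its neighbour in a pocket. A primer designed to pair with that neighbour fits badly. Once you supply the NTP complementary to the +1 base, it probably takes the site and shuts the primer out. It need not start a chain of its own, so your empty unprimed lanes fit this explanation. Adding matches for stability would not free the hidden base.

If a pre-initiation structure exists, end your primer opposite its +1 base. Otherwise, compare overlaps of two and three, changing nothing else. Repeat your three mixes with each, using the same stocks. If the shorter primer gives progressively longer products, you have both a usable primer and a working stock. If neither works, check the enzyme with a dinucleotide complementary to the first two template bases.

Competition has not been measured directly, and two matches will not be best for every polymerase.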